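A single residue follows the phosphoserine at the end of certain protein tails, and deleting it seems to abolish their binding to 14-3-3 proteins in cells. Yet the synthetic phosphorylated peptide binds only moderately more weakly. The residue also helps the tail get phosphorylated, so the cell assay adds two defects together.

My other reading concerned the gene regulator YAP. Its S94A mutation is used to detach one partner, TEAD, but also loosens another, SRF. Mammary cell responses lost in the mutant get attributed to TEAD, although depleting TEAD increases them. In both cases, the edited part had a second job.

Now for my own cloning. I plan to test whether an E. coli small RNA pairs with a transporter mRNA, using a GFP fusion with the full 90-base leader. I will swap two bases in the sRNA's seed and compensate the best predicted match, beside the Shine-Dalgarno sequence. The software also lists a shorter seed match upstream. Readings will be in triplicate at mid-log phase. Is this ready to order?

I too am assigning one job to the part I edit, and any other job would vanish into the same readout. My seed corresponds to YAP's binding surface, and the two matches to its partners. If repression needs both, my mutant loses two contacts and gets only one back. I would see no rescue and reject real pairing. Unlike those cases, mine lets me repair each contact separately.

So it isn't ready. The same sRNA bases can pair twice in one message, and wild-type repression can even survive mutation of a real site. I'll scan the leader and early coding region against the 10–15 bases around my swap, masking the best match and allowing wobble pairs. With two candidates, I'll order reporters compensated at each and at both, four changes in the last. I'll assay these and the native reporter with empty vector and both sRNAs before judging pairing.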